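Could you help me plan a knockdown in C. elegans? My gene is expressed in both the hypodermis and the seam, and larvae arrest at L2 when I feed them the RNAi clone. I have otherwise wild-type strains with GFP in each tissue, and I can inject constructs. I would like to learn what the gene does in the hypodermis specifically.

Express an intron-spaced hairpin from dpy-7syn1 in your existing strains, and expect local knockdown. Avoid native dpy-7, which is weakly active in dividing seam cells. Although systemic RNAi suggests that the neighbor would be silenced too, a hypodermal hairpin, apparently with this variant, can strongly suppress hypodermal GFP without visibly affecting seam GFP. Support is limited and findings on spread differ between labs, so try a GFP hairpin against both reporters first. Photograph carriers at exposures chosen for each tissue on non-carrier siblings, then target your gene if the seam holds.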